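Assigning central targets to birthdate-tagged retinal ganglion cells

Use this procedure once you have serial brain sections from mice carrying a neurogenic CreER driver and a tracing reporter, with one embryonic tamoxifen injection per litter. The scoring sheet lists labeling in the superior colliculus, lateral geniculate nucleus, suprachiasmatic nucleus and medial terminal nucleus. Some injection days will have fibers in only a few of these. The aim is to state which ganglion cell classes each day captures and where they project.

A recombined neuron remains invisible unless the reporter is detectable in its cell type. A whole pathway can therefore be missing from every replicate even though the driver captured it.

1. Survey injection days with a broadly expressed, directly Cre-dependent nuclear reporter and class markers. This establishes which cells recombine without relying on axon labeling.
2. For each empty target, test the tracing reporter on the day when its input class is tagged most heavily. If the target stays dark, its emptiness on other days means nothing.
3. Repeat the tracing with a reporter at another locus. Hold driver, dose and timing constant so that only the reporter differs.
4. Compare each class's density and share of labeled cells between reporters, because either reporter may have biases.
5. Trust shared patterns. Accept a projection seen with just one reporter if it traces back to labeled ganglion cells. Inspect the target for labeled local neurons, whose processes can resemble retinal input.
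6. Until these checks are done, enter empty targets as "not detected with this reporter," since their inputs may have been tagged.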